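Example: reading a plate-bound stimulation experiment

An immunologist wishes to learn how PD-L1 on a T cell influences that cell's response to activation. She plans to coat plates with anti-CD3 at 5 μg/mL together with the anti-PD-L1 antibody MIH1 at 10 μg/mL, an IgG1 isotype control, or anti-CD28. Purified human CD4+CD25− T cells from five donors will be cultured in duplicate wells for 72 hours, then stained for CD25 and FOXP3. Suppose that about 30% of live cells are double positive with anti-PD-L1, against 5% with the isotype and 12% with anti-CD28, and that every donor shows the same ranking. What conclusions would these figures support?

Let's start with 100,000 cells and ask whether leftover regulatory cells could supply the result. If roughly 2,000 are FOXP3-positive and manage two divisions in 72 hours, we get 8,000, or about 8% even if nothing else grows. Reaching 30% would take more than four divisions without added interleukin-2, or the death of most other cells. Unless recovery is very poor, we are mostly seeing new expression.

Next we can check the plastic. A 100 μL coating volume offers 1.5 μg of antibody to a well that holds roughly 0.1–0.2 μg, so the antibodies compete for space. However, an isotype at the same concentration displaces anti-CD3 to a similar extent. Modest differences in adsorption are unlikely to produce a six-fold rise that also exceeds CD28 costimulation. PD-L1 is scarce on resting T cells but rises within about a day of activation, leaving some two days for engagement.

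Could this be a peculiarity of MIH1? The isotype controls for Fc and surface effects, but not for its binding site. An off-target explanation needs a second T-cell molecule that binds this established PD-L1 antibody well enough to drive a 25-point increase. That is possible, but much less likely than action through its known target, and nothing here suggests it. MIH1 also blocks PD-1 binding, so we cannot assign the whole effect to signalling through PD-L1. A second clone and a soluble Fab comparison would refine that mechanism.

We can conclude that engaging PD-L1 with immobilised MIH1 during CD3 stimulation promotes a CD25+FOXP3+ phenotype, about six-fold over isotype and 2.5-fold over anti-CD28, consistently across five donors. This supports a role for the T cell's own PD-L1 in shaping its response. Because activated human T cells can express both markers transiently, calling them regulatory cells would require suppression and stability tests.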